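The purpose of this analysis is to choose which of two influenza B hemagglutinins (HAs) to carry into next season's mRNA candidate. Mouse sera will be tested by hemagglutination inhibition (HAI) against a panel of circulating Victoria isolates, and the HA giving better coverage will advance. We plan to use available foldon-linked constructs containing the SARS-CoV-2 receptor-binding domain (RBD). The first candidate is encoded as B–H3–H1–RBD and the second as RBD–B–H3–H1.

Candidates will be ranked only after both have been placed in the B–H3–H1–RBD layout. In the available constructs, strain is confounded with position. A preceding antigen can reduce mouse HAI against B HA and its neighbor despite foldons and long linkers. That effect is known for one Victoria strain and could make us discard the better candidate here. Statistical adjustment cannot separate the two factors, and normalizing to H3 is unsuitable because H3 may fall as well.

The second candidate will therefore be rebuilt, and both will be given at the same dose and in the same formulation on days 0 and 21. For each panel isolate, we will calculate the difference, d, in mean log2 day 35 titer and report the geometric mean ratio, 2^d, with its 95% confidence interval. H3 HAI, H1 HAI and RBD-binding IgG will be analyzed likewise, against margins of acceptable loss fixed beforehand.

Any data from the RBD-first construct will be descriptive only. We will select the HA with better panel coverage in the matched layout, provided its other three responses meet those margins.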